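A protein purifier would naturally assume that bacteria which burst after lysozyme treatment have had their walls digested. Yet poorly reachable fragments probably persist, dragging attached proteins into the product. Digesting again after detergent has opened the cells reduces this contamination.

A cellulose analyst may similarly trust an hour's soak in acid. Coarse, clumped powders can remain partly undissolved and yield too little glucose, probably because acid enters slowly. Milling and longer soaking help. In both, a standard exposure probably leaves sheltered material unreacted.

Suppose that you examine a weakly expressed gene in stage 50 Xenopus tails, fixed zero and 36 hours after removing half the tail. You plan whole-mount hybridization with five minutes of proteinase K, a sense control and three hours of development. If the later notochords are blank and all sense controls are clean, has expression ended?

One exposure is serving for samples with different coverings, and the better protected a target is, the more of it goes undetected.

| Role | Bacteria | Cellulose | Tail |
|---|---|---|---|
| Agent | Lysozyme | Acid | Staining reagents |
| Sheltered target | Wall | Clump interior | Notochord RNA |
| Error | Contamination | Low glucose | False loss |

Epithelium seals the cut notochord within a day, so expression may be continuing unseen. Clean sense controls cannot reveal failed entry.

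Milling or lysis would destroy the anatomy, so tails need gentler opening, calibrated on the 36-hour group. Raise proteinase K to 15 minutes, use 10-minute washes in PBS with 0.2% Tween, and develop in BM Purple with levamisole for around 24 hours, or less if sense controls darken. Should the notochords remain blank, hybridize on sections before reporting a loss.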